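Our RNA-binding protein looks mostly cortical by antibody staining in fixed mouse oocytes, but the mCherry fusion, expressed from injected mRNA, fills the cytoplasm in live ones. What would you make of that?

My first bet is that the cortical pattern is a staining artefact. Oocytes are large and dense, and antibody against an abundant protein can be captured near the surface or fail to reach the interior, producing a convincing rim. Cytoplasmic lattice proteins such as PADI6 and MATER can also develop a false rim during a night in primary, or in buffer beforehand, probably because incompletely fixed protein moves. That varies between labs and may not apply to your protein, so compare your usual schedule with a same-day stain using one hour of primary at room temperature. If the rim disappears, keep the short schedule.

The quickest test of access is to fix injected oocytes and stain them that day with your antibody using a far-red secondary, then compare that with direct mCherry fluorescence in the same equatorial section. Stain a second group with anti-mCherry. If the fusion still fills the cell while the antibodies give rims, access is the problem. In that case, try shorter fixation, around 15 to 20 minutes in 2% paraformaldehyde, followed by 0.5% Triton for 20 to 30 minutes and a more concentrated primary. Incubate longer only if time doesn't worsen the rim. Staining sections is the best fallback because it exposes the interior directly.

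If mCherry itself becomes cortical after processing, you are probably washing out a soluble pool and keeping an anchored one, or the protein is moving after fixation. In that case, use fresh 4% paraformaldehyde for 30 minutes, with no detergent until afterwards, and stain straight away.

If anti-mCherry stains evenly and your antibody still gives a rim, look harder at the fusion. Overexpression can saturate cortical binding sites, so titrate the mRNA down about tenfold and image the dimmest usable cells, allowing time for incorporation. The tag may also disrupt targeting or be cleaved off. Moving it to the other terminus tests the former, and an anti-mCherry blot showing a band near 27 kDa reveals the latter. Include mCherry alone to see what a freely diffusing protein looks like, and compare cells at the same meiotic stage.

Finally, the antibody could be recognising something else at the cortex, which would persist in knockout oocytes. Knockdown is less decisive because maternal proteins are often very stable. I'd hold off calling the protein cortical until sections or an endogenous tag agree.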